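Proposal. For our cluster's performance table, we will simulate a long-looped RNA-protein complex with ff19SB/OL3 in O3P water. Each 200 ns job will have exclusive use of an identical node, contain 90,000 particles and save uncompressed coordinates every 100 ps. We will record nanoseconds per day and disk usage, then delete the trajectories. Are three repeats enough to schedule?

Review. Competition from other jobs usually makes timings noisy, but exclusive nodes largely remove that concern.

I did pause over the mixing of separately developed solute and solvent models. If their attractions are out of proportion, a fold can loosen artificially. That probably explains why this combination can disorder loops and termini within hundreds of nanoseconds, and it may well do so in your jobs.

Your only outputs, though, are speed and storage. These depend essentially on particle count, settings and hardware, and a misplaced loop costs about as much to compute as a correctly placed one. No structural conclusion will be drawn. Three repeats are reasonable, so book them and report the mean and range.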